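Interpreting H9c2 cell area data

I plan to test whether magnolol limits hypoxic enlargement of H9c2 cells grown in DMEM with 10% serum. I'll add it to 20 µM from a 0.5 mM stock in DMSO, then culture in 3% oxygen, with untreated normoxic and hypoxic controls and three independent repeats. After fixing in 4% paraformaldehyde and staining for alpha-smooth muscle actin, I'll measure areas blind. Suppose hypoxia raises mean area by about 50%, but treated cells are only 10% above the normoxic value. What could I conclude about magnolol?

Taken at face value, a fall from 50% to 10% above normoxic area means that treatment prevented about 80% of the enlargement. The treatment, however, includes the solvent. Reaching 20 µM from a 0.5 mM stock is a 25-fold dilution, giving 4% DMSO, or roughly 0.56 M, which neither untreated control receives.

To explain the result, DMSO would need to reduce area by about 27%, from 1.5 to 1.1 times the normoxic value. That is entirely plausible at forty times the customary 0.1%. Prolonged exposure at this level can inhibit growth, disturb the actin cytoskeleton, reduce spreading and kill cells. Rounded cells have smaller footprints, and detachment changes which cells remain to be measured, so toxicity could readily resemble protection. Magnolol might also reduce baseline cell size, although that possibility can only be assessed once the solvent is controlled.

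The result would show only that magnolol plus 4% DMSO yields smaller cells under hypoxia. Nothing could be attributed specifically to magnolol, and the solvent could account for the whole difference. The experiment should use a 20 mM stock diluted 1:1,000, with 0.1% DMSO in every group, comparing vehicle and magnolol under both normoxia and hypoxia and checking cell number and viability. Merely adding a 4% vehicle control would leave the comparison in injured cells. If magnolol then reduces hypoxic enlargement without harming or comparably shrinking normoxic cells, the proposed conclusion would be supported.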